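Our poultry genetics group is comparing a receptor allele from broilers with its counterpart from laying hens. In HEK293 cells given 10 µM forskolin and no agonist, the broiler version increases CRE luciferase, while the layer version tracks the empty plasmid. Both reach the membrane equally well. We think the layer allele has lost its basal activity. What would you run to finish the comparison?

CRE output reflects Gs pushing cAMP up while Gi pulls it down, so an unchanged reading can come from neither acting or from both. Your layer allele might simply have stronger Gi coupling.

Compare the alleles with no forskolin, a submaximal dose and a high dose (try 0, 5 and 50 µM), normalizing to matching empty-plasmid wells. Stimulation that turns into suppression hints at both pathways. Next, use pertussis toxin to expose hidden Gs activity and, separately, Gαs/olf knockout cells to expose hidden Gi activity. Claim undetectable basal coupling only if everything remains flat while known Gs and Gi receptors behave as expected.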